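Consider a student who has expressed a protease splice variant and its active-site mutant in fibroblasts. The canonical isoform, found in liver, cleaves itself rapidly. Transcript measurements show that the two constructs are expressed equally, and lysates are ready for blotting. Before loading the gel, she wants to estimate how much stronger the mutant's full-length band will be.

The usual guess is many times stronger, which assumes that self-cleavage dominates. Let protein be made at rate s and lost through self-cleavage, other proteases and general turnover, with first-order constants a, b and d. At steady state, full-length protein equals s/(a + b + d). Mutation removes only a, so:

mutant / wild type = 1 + a/(b + d).

Splicing can change a, and cell type can change b. She should therefore sketch both outcomes and let the blot decide. If a dominates, intact mutant accumulates. If b dominates, both lanes show similar full-length bands and fragments.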